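Light scattering is used to check that drug nanocrystals stay small in storage. It can pass a batch containing large needles, which probably grow as finer particles dissolve. The plentiful small particles set the average, while the few needles settle or go unsampled. Microscopy reveals them.

A whole-cell blot can likewise miss activation of Src kinases at a neuron's surface, probably because the extract includes unaffected kinase from the interior. Isolating the surface-associated fraction exposes it. The mechanisms differ, but each bulk reading overlooks a change restricted to a subset.

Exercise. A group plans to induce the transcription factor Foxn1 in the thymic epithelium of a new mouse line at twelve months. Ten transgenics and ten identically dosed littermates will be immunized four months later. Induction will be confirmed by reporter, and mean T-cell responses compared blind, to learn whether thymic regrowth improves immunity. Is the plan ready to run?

Solution. The design summarizes ten animals as though all will change alike. If only a few regrow, they become the needles or the surface kinase, and their unchanged companions set the mean. Regrowth would then be judged less useful than it is.

There is a close precedent. Inducing Myc in aged thymic epithelium restores the organ in only about a third of mice, for unknown reasons, and the reporter doesn't distinguish them. That rate can't be assumed for Foxn1, but it justifies a pilot.

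First scan unchallenged young, aged and induced mice by ultrasound, then count their thymic cells. If regrowth is uniform, proceed. If it is patchy, derive a volume cutoff and induce at least ten divided by the responding fraction, or about thirty at Myc's rate. Classify before immunizing, and analyse enlarged, unenlarged and control mice separately.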